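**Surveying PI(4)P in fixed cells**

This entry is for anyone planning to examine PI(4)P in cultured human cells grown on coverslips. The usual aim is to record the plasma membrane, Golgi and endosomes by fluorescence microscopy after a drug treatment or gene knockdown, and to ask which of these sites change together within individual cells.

Use a dye-labelled recombinant PI(4)P probe with saponin as the only detergent. Antibodies require saponin for the plasma membrane and digitonin for the Golgi, which puts the two readings in different cells. SNAP-tagged P4C shows all three pools in HeLa cells. It stains other lines too, but check each pool there.

1. **Commit to the whole recipe.** Probe and antibody patterns come from separate experiments, so either the reagent or the conditions could account for the broader coverage.
2. **Avoid cells strongly expressing a PI(4)P sensor.** They can fail to stain even when the lipid is present.
3. **Fix warm.** Apply 4% paraformaldehyde and 0.2% glutaraldehyde in PBS, preheated to 37°C, for 20 minutes at room temperature to preserve the cells.
4. **Rinse twice and quench.** Twenty minutes in PBS with 50 mM ammonium chloride neutralises leftover aldehyde.
5. **Chill.** Wash on ice with cold buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2), so that cells are cold before meeting detergent.
6. **Stain on ice for 45–60 minutes.** Use buffer containing 500 nM probe, 0.5% saponin to admit it and 5% BSA to limit nonspecific binding.
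7. **Wash three times.** Cold buffer removes unbound probe.
8. **Post-fix to secure the stain.** Apply 2% paraformaldehyde in PBS for 10 minutes on ice and another 10 at room temperature. Quench, rinse and mount.
9. **Confirm the signals at first setup.** Include a Golgi marker. Relative to vehicle, GSK-A1 should reduce plasma membrane signal and PI4KIIIβ-IN-10 should reduce Golgi signal, each applied separately at 100 nM for 30 minutes before fixation. For a missing or unresponsive pool, consult live cells weakly expressing the GFP-tagged probe, then try modifying fixation or detergent.
10. **Image the three pools together.** Because the probe may favour some compartments, do not convert their relative brightness into lipid amounts. Judge each pool against the same pool in control cells.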